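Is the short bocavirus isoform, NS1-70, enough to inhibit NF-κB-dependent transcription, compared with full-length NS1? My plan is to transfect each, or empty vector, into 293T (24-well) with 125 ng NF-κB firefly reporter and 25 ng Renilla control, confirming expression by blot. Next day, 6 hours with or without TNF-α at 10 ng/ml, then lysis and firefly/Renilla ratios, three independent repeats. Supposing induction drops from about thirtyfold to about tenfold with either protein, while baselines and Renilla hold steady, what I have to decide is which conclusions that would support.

Let's work out what has moved. With Renilla and unstimulated ratios steady, a fall from thirtyfold to tenfold means that stimulated firefly output has dropped by about two thirds. We aren't looking at a shifting denominator.

Could the viral proteins reduce luciferase translation, stability or activity instead of transcription? A general effect on expression or cell health should lower Renilla too. A firefly-specific effect should lower basal and stimulated signals together, leaving fold induction about the same. Provided the baseline is above instrument background, as it normally is with this much reporter in 293T cells, we would need a threefold post-transcriptional effect confined to firefly after TNF. That is much less likely than inhibition of the pathway we stimulated.

We should also consider whether equal inhibition means equal potency. Both proteins are overexpressed at one dose, so both might have reached a plateau, or different amounts might compensate for different activities. That limits the comparison between them, but doesn't weaken the evidence that the short form works.

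We can conclude that NS1-70 is sufficient, without other viral proteins, to inhibit TNF-induced NF-κB-dependent transcription in this reporter system, to about the same extent as full-length NS1 under these conditions. The C-terminal region unique to full-length NS1 is therefore dispensable for that effect. We haven't located the inhibited step or shown that it happens during infection, and a claim of equal potency would need a titration against measured protein levels.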